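Dear student,

A perception researcher would naturally assume that feeling touch on a rubber hand and owning it go together. But brush a left rubber hand beside a visible right hand, and ownership weakens while touch is still felt on both. Average the answers, and the effect may slip away.

Biochemists can be caught too. If a drug strips one of two adjacent phosphates from a protein, an antibody that accepts either state gains signal from the product as it loses signal from the starting form. Both readouts treat diverging quantities as one.

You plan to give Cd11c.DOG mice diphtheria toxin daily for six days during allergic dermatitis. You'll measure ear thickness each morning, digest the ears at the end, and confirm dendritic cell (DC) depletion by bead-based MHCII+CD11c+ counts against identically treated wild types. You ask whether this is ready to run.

Your confirmation also treats several things as one, and will shrink towards no effect unless they move together. Conventional DCs could fall like the doubly phosphorylated protein while inflammatory cells make up the difference. Even an unchanged population, like the touch rating, would soften the drop. You might then dismiss a real effect on swelling.

In lungs with fungal allergy, repeated dosing of this strain can leave CD64+ inflammatory DCs above control levels, with no fall in total or CD11b+ DCs despite effective depletion. I only suspect this in skin, so run a pilot first. Add XCR1, CD11b, Mgl2, CD26 and CD64, distinguishing macrophages and Langerhans cells with marker combinations. Count the inflammatory DCs separately, and judge success by absolute losses of XCR1+ cDC1s and Mgl2+ cDC2s.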